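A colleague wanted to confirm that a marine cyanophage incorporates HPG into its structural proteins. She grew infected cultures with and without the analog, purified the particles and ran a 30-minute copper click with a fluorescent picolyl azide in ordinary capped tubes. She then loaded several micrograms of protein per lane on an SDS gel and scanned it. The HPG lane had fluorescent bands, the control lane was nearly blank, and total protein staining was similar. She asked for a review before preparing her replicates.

The procedure suits the question, and she can prepare the replicates the same way.

A brief click can be inadequate when virions must be detected one at a time in a flow sorter. A single particle carries few dye molecules and may disappear into instrument noise. For that purpose, the starting point would be roughly six hours under argon with the azide reduced to 0.1 µM.

Her measurement is a gel scan. Each band pools protein from an enormous number of particles, so the faintness of an individual virion does not limit it. The bands are already visible, and a day of oxygen-free labeling would not change the answer.

The controls support the ordinary reading. The nearly blank lane shows that fluorescence depends on HPG, and the total protein stain shows that unequal loading does not explain the difference. She should keep the 30-minute reaction, make the ascorbate fresh, scan all lanes at the same settings, and check that the fluorescent bands match the expected sizes of the structural proteins.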